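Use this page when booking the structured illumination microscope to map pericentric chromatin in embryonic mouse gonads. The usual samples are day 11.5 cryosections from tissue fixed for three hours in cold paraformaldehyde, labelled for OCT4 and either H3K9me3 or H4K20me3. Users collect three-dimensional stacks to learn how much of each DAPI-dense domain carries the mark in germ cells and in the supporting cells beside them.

Post-fix the sections for 30 minutes at 37 °C before staining. Otherwise germ cell domains can look unmarked beside perfectly labelled somatic nuclei, and better resolution cannot recover missing label.

1. Wash off the embedding medium with PBS, post-fix, and rinse. Reusing the 4% paraformaldehyde formulation is reasonable. Keep both the time and the temperature, because their separate contributions are unknown.
2. Give one slide only ten minutes at room temperature. This insufficient treatment exposes fixation dependence, which is worth checking because the existing section evidence is qualitative.
3. Block and stain without heat retrieval, since cryosections do not need it and extra fixation is what preserves the signal.
4. Keep acquisition settings identical, and check mean intensities in the unreconstructed images. Germ cell pericentromeres cluster less, so small domains alone do not demonstrate loss.
5. Verify differences in drying-down nuclear spreads from fresh gonads, because these stain more consistently. Call a mark lost only if it is missing from both spreads and post-fixed sections.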